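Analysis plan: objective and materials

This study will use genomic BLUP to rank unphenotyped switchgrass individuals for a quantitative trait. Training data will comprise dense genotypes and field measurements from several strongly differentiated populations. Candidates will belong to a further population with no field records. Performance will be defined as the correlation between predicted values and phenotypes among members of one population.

The primary model will contain no fixed effect beyond the intercept. For switchgrass populations outside training, a fixed population factor typically reduces this correlation by approximately 0.05, while fixed principal components cause occasional reductions of up to 0.4. Random cross-validation masks these penalties and will not guide model choice.

Phenotypes will be corrected for experimental design with genetic population differences retained. The relationship matrix will include both training individuals and candidates.

Because evidence varies across laboratories, we will assess this choice in our own panel. Each phenotyped population will serve once as a wholly excluded test set. The primary model, a population-factor model and a four-component model will be scored on identical individuals. We will report paired uncertainty intervals, the mean difference and the greatest loss, without inferring a mechanism. Wide intervals or uniformly negligible accuracy will be treated as inconclusive.

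A structure model will be adopted only if it is consistently superior. In every other case, including ties, candidates will be ranked by genetic values from the primary model.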